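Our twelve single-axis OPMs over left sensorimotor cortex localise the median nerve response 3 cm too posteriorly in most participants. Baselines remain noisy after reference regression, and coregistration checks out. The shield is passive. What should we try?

My best bet is residual interference pulling the fit backwards. Remove bad channels and try first-order homogeneous field correction (HFC) after regression. It removes much of the signal with so few channels, but can remove even more noise. Apply the same projection to the lead fields and whiten at rank nine for twelve good channels.

HFC can hurt if nearly parallel sensors see only one lobe, so compare the same trials with and without it. Keep it if sensor and source SNR (baseline-corrected peak over baseline standard deviation) improve and the source lies near the central sulcus, even if sensor amplitudes halve.

Next, check coverage, since twelve channels constrain a dipole weakly and one layout can bias everyone alike. Plot the uncorrected field map at 20 ms. You should see both N20m extrema, roughly medial and lateral to the hand area. If either lies at the edge, recentre on C3 and spread the sensors about 3 cm apart, including some further forward. Fit only 18 to 22 ms, since later activity includes other sources. Add a simulated hand area dipole to real baseline segments and run the whole pipeline. If it moves backwards, coverage, noise or processing is responsible.

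Remnant field would also explain the baselines. Head movement through it creates artefacts that stationary references cannot see, and shifts of a few nanotesla alter sensor gain and effective orientation. Check whether the quietest trials localise better. Degauss with the door closed if you can, support the head, then zero and calibrate in the final position, repeating between blocks.

Then check the forward model. Use an MRI-based single shell model, and verify channel order, signs and sensitive axes, which a coregistration check can miss. A small coil at a known position, fitted as a magnetic dipole, tests that geometry.

For the next recording, collect 500 to 1,000 stimuli at 2 to 3 Hz, just above motor threshold, with twisted stimulator leads. Interpolate across the stimulus artefact, filter at about 5 to 200 Hz, and then regress, so drift doesn't dominate the weights.

If drift stays above about 1 nT, add nulling coils. If coverage remains limiting, combine two runs with overlapping sensor placements.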